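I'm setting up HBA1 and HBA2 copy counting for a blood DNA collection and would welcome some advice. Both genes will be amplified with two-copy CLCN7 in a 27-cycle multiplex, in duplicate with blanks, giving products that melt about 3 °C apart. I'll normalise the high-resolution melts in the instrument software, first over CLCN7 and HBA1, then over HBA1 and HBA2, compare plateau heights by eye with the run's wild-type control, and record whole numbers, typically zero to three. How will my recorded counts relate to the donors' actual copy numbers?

If I imagine finding wrong counts despite clean blanks, agreeing duplicates and a normal control, I first suspect the judgement by eye, since the same reader could misjudge both duplicates. How large would that error have to be? The plateau between two melts reflects each product's share of the normalised signal. With roughly equal signal per copy, zero, one, two and three copies against a two-copy partner give shares of about 0%, 33%, 50% and 60%. I would have to misplace a curve by about eight points to confuse one with two, or five to confuse two with three. Real spacing may be somewhat compressed, but those gaps should be visible on overlaid curves, and a 3 °C separation leaves a usable plateau. Calculating ratios would rarely change the integer.

Next I wonder whether normalisation could erase a real loss. A donor with one copy of each gene looks normal in the HBA1 versus HBA2 window. However, the first window shows HBA1 halved against CLCN7, so reading them in order recovers both counts. Only when HBA1 is absent does that link break, and then I would compare HBA2 directly with CLCN7.

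Finally, I ask whether a poor or overloaded sample could reach the PCR plateau or amplify unevenly while the control behaved. Stopping at 27 cycles with similar DNA inputs limits this, and I would expect occasional in-between curves that can be repeated, with no general shift.

So I expect your recorded counts to match the actual copy numbers of the amplified segments in nearly all donors, with no systematic bias from reading by eye. Zero, one and two should be clearest, while three is the closest call and rare higher counts could be recorded as three. A hybrid gene, such as that left by −α3.7, will count as whichever gene supplies its primer sites.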